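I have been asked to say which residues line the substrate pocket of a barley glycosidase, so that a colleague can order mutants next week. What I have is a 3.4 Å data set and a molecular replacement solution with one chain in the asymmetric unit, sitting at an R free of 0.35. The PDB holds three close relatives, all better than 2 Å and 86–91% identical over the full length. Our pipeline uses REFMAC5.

The residue list will only be as good as the refinement, so that comes first. My habit is to keep riding hydrogens, since they cost no parameters. In REFMAC5 beyond 3 Å, though, they usually add about half a point to R free, so I will set MAKE HYDROGEN NO. The reason is unknown and my version may differ, which a pair of otherwise identical runs would reveal. I will also leave X-ray weighting automatic, because a cautious fixed value tends to do worse.

The relatives can supply the missing detail through ProSMART restraints. I will run 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, without jelly-body restraints. That output then gets 20 cycles with only jelly-body restraints, at sigma 0.01. Applying both at once would keep pulling my pocket towards the relatives, whereas a separate second run lets it settle into my data.

I will try the relatives singly and combined, compare R free and MolProbity percentiles, and read the difference map around the pocket before naming any residue.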